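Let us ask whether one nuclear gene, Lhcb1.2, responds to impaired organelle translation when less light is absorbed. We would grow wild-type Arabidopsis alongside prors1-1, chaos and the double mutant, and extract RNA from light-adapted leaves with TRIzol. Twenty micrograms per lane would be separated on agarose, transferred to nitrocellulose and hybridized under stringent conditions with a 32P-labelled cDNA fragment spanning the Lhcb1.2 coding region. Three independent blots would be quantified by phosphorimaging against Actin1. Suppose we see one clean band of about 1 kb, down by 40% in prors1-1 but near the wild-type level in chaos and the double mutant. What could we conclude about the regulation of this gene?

We must first ask which transcripts are in the band. Arabidopsis has five Lhcb1 genes with very similar coding regions, and those of Lhcb1.1, Lhcb1.2 and Lhcb1.3 are roughly 95% identical. Stringent washing will not separate them with a long coding-region probe. Their mRNAs are all about 1 kb, so they run as one clean band, and the relatives are abundant enough in leaves to supply much of the signal. A 40% fall could therefore occur with Lhcb1.2 unchanged, and a normal total could conceal its decline. Repeating the blot only measures the same mixture more precisely.

We can conclude that the combined Lhcb1 transcript pool falls in prors1-1 and is restored when chaos is also present, consistent with a response to impaired organelle translation that depends on light absorption. We cannot say that Lhcb1.2 itself behaves this way. For that we need a probe or RT-qPCR primers shown to be specific to it, best placed in its divergent untranslated regions.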